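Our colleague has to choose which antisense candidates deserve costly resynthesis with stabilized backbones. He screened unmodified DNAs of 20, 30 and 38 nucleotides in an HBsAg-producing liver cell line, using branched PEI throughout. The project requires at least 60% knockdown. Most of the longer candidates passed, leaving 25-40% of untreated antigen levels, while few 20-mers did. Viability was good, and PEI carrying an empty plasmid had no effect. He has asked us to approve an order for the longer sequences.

The order should wait, since this ranking may reward length more than targeting. Branched PEI complexes of 30-40 nucleotide DNA can remove half or slightly more of secreted HBsAg without any complementarity or toxicity. At 20 nucleotides, that suppression depends on dose. A plasmid complex does not reveal it.

Rerun the candidates beside a non-targeting oligonucleotide for each length, keeping strandedness, backbone, dose series and PEI-to-DNA mass ratio identical. Score each as 1 − T/C, dividing its signal, T, by that of its own control, C. If a candidate leaves 35% and its control leaves 50%, the apparent 65% knockdown becomes 30% and misses the cutoff. The formula assumes multiplying effects, so keep both untreated-normalized values in the table.

Then test the new leaders with another carrier, confirm uptake by fluorescence, and check that target RNA falls against the control. Order those that hold up. The evidence on this artifact is narrow and does not cover modified backbones, so include matching modified controls in the purchase.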